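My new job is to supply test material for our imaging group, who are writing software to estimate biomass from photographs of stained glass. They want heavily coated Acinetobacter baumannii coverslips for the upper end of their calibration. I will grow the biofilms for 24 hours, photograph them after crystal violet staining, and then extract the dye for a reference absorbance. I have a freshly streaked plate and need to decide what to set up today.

Above all, I must let the starter grow undisturbed. My habit would be to shake it and trust the OD adjustment, but that history follows the cells into the assay and leaves much less biofilm on the glass.

So today a colony goes into low-salt LB, to sit at 37°C for about 24 hours. I'll write down the tube, volume, age and lack of agitation so I can repeat them. Tomorrow I'll mix it and immediately dilute to OD600 0.05 in fresh broth, with no shaken passage between. Each upright 18 mm coverslip gets 3 mL in a 12-well plate and a day at 37°C. Then I'll dry, stain with 0.04% crystal violet for 20 minutes, wash, photograph, extract with 33% acetic acid and read at 600 nm.

I don't know how much our strain will gain. To find out, I'll include three independent starters of each kind, matched in age and diluted alike, and inspect the scatter and the blank-subtracted ratio of still to shaken. Any later request for plastic or another species will need its own check.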